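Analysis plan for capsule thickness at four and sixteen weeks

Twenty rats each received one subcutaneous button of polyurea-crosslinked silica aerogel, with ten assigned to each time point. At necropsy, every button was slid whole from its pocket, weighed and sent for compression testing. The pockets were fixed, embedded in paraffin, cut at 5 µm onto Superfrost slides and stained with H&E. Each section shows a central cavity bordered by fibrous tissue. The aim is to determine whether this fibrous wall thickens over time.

The existing slides will be analyzed as they are. Slide coating becomes a concern when a section contains this aerogel, which readily detaches from Superfrost, silane and poly-L-lysine slides during early staining and is better mounted on egg albumin. Here the buttons were removed before fixation, so the sections held no implant to lose. The cavity is the expected space left at necropsy, and no recutting onto another coating is needed.

1. Slides will be coded so that the reader does not know the time point. The reader will be told that the buttons were taken out before processing.
2. Each section will be screened for folds, tears and oblique cutting. Only stretches with a complete, squarely cut wall will be measured, and exclusions will be logged with their reasons.
3. Three sections per animal will be imaged at a fixed, calibrated magnification. Eight evenly spaced sites will be marked around each cavity from a random starting point, avoiding the extraction incision.
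4. At each site, thickness will be measured perpendicular to the inner surface, out to the boundary between dense fibrous tissue and loose connective tissue.
5. Measurements will be averaged to give one value per rat, since the animal is the experimental unit. A second blinded reader will repeat a random quarter of the sections to assess agreement.
6. The time points will be compared with a two-sided Welch's t-test at the 0.05 level, using log-transformed values if the data are strongly right-skewed. The report will show every animal's value and the group difference with its 95% confidence interval.

Conclusions will concern the fibrous wall only. Cells that came away on the buttons at necropsy fall outside this endpoint, and the condition of the material will be reported from the weights and compression tests.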